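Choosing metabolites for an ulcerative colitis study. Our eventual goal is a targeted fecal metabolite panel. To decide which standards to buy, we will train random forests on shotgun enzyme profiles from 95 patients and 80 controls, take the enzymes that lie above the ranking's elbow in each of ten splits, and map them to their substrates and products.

Enzymes will be ranked by Gini importance, averaged across 20 forests within each split. Under this selection rule, SHAP gives similarly accurate gut microbiome models but shorter, sometimes empty, consensus lists, which could leave us nothing to map. The gap varies from lab to lab, so before purchasing we will derive both rankings from identical forests and count the enzymes shared by all splits, at each elbow and at equal list lengths. Barring a contrary result, we will buy standards for the metabolites of the Gini consensus enzymes.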